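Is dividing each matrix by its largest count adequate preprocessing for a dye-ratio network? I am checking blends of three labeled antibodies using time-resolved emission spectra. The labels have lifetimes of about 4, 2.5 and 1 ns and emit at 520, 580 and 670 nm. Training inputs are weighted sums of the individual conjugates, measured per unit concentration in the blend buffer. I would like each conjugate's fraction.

**Top answer:** Each label contributes its spectrum multiplied by its decay, and those contributions add to make your matrix. When spectra almost coincide, a network can latch onto minute spectral differences that real blends fail to reproduce. That is when equalizing the channel heights helps.

Your peaks are at least 60 nm apart, so color is strong evidence of composition, and equalizing would throw it away. Go ahead: subtract background, form the sums, and divide each synthetic or measured matrix by its single maximum. Confirm accuracy with a few known blends, as for any calibration.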